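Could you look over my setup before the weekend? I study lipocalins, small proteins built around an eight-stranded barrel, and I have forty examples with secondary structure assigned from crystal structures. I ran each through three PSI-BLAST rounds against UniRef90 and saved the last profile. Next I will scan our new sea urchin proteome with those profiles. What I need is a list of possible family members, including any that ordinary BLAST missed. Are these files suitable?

Yes, use them as they are. Late rounds can hurt when profiles feed a per-residue secondary structure predictor, probably because remote relatives differ locally. There, stacking raw scores from rounds 1 and 2 may help, though results vary and you would check it on held-out chains. You want a list of family members, so sensitivity to remote relatives is exactly what you need.

Scan the proteome with your third-round profiles, merge the hits, and review E-values and alignment coverage. Check doubtful candidates with a reverse search.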